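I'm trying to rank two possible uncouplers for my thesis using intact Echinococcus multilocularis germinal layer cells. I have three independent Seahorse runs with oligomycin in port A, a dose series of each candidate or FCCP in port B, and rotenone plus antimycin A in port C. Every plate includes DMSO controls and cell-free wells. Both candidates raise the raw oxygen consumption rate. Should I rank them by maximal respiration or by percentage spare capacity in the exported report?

Look at port C in your raw traces before using either. Both outputs treat the final rate as non-mitochondrial, yet these cells may not respond to rotenone plus antimycin A at all. Subtraction would then remove the signal you want, and percentage spare capacity could be enormous or negative.

This behaviour is known from a single laboratory, so check it against a vehicle injection and try your stocks on mammalian cells. Keep the standard correction if the parasite cells fall to a clear plateau.

Otherwise, your existing runs are still usable. Ignore port C, take each well's readings just before and after port B, and compute (after − before) / before. Confirm that the earlier value sits well above your cell-free wells. Plot this fraction against concentration beside FCCP and DMSO, and report both peak height and the concentration needed to reach it.

Then test membrane potential with a one-hour treatment, starting at 10 µM, followed by 0.1 µM TMRE for 30 minutes and a wash. Lower fluorescence per aggregate area than in DMSO controls would support calling either candidate an uncoupler.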